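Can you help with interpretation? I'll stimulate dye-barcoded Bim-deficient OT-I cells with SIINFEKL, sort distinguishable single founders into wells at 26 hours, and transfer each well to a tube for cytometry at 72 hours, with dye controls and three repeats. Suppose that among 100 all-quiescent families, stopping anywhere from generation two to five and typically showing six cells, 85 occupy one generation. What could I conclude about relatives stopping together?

A family stopping in generations two to five should contain 4 to 32 cells, so seeing about six means you are often missing relatives. Could that manufacture uniformity? It could if you typically recovered only one or two cells, or if transfer strongly selected one generation. But these are all small resting cells, and pipetting should sample them largely regardless of division history.

Six cells are enough to reveal most substantial mixtures. As a rough illustration, a family split evenly between two generations would give six matching cells only about 3% of the time, and an 80:20 split about a quarter of the time. Shared ancestry and smaller samples raise chance agreement somewhat, but independent stopping spread over four generations should still fall far short of 85%. Loss can hide an occasional straggler, so that figure describes the recovered cells.

You can conclude that, among these quiescent families, relatives strongly tend to stop in the same generation while families differ from one another. That supports a division limit set in the founder and inherited by its descendants.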